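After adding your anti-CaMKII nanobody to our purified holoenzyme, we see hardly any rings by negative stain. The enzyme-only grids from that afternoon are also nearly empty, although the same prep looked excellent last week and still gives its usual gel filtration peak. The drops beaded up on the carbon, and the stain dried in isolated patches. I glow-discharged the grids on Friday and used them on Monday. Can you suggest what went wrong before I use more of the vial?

The grids most likely turned hydrophobic again over the weekend. That explains the beading, patchy stain and empty controls, and the normal gel filtration peak suggests your enzyme is fine.

1. Glow-discharge fresh grids, carbon side up, for about 30 seconds at 15 to 25 mA, and use them within 30 minutes.
2. Test a drop of buffer. If it still beads, check that the unit produces a glow, then try another grid batch.
3. Stain enzyme alone at last week's concentration, typically 10 to 50 µg/mL. If the stain spreads but rings remain scarce, make a fresh dilution and adsorb for longer.
4. Once rings return, add nanobody at about twofold molar excess over subunits, alongside an enzyme-only control.

A few microlitres of mixture per grid is enough, so you'll barely touch the vial.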